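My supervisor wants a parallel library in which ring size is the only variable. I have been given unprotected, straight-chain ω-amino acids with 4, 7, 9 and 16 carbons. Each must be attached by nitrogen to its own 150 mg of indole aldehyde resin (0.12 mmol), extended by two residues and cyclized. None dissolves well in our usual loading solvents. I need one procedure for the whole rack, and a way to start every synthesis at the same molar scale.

Reductive amination in 3:2 acetic acid/methanol spares me making four esters, since excess amino acid reacts despite the acidity. The important choice is the dehydrating agent. Pipetting trimethyl orthoformate across the rack would be convenient, but a large excess of 3 Å sieves should load about threefold more. That ratio is tentative and may shift with chain length, which I can check by trying both agents on my shortest and longest linkers.

For each linker, I will completely dissolve 20 equivalents in 7.5 mL of glacial acetic acid. This goes into a 50 mL polypropylene tube holding the resin, 5 g of sieve pellets and 5 mL of anhydrous methanol. The tubes shake lying flat at 37 °C for 18 hours.

Next I will decant each suspension away from its pellets, rinsing them repeatedly with their own supernatant. Each suspension receives 30 equivalents of NaBH3CN in 2.5 mL of anhydrous methanol and stirs for 18 hours at room temperature. I must vent the tubes in the hood for hydrogen and HCN, and collect the liquids as cyanide waste.

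I will wash out the dust with methanol and dry to constant weight. After swelling in DMF, each batch gets 2 hours with 3 equivalents of Fmoc-OSu and 9 of DIPEA, followed by DMF, methanol and generous dichloromethane washes. Carboxyl protection takes 18 hours with 2 equivalents of trityl chloride and 10 of DIPEA in dichloromethane.

Once the batches are washed and dried, I will treat weighed samples with piperidine. With a 1 cm path, mmol/g is A301 × volume (mL) × dilution / (7.8 × mass in mg). My common scale divided by each loading gives the mass to use.

One hour in 80:15:5 acetic acid/methanol/triisopropylsilane will free the carboxyls before cyclization. I should warn my supervisor that C4 will probably close poorly even if it loads well.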